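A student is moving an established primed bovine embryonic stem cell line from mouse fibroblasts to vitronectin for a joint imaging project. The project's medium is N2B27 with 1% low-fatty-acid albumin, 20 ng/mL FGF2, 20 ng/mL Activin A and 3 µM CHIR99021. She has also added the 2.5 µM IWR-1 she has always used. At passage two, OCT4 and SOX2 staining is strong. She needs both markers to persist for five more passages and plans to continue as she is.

**1. When can IWR-1 become unnecessary?**

It can become unnecessary when the WNT signal it opposes goes away. Feeders probably supply that signal, and bovine cells on vitronectin with FGF2 and Activin A can keep both markers without the inhibitor for at least four passages. Findings differ among laboratories, so check any such line by crossing withdrawal with a WNT agonist challenge.

**2. Does that apply to her culture?**

No. Her medium contains 3 µM CHIR99021, which activates WNT signaling whether or not feeders are present. With that compound alone, she should expect to lose OCT4 and SOX2 within four to five passages. Adding IWR-1 preserves them, so her habit is correct.

**3. How should she proceed?**

She should keep 2.5 µM IWR-1 in every feed and split 1:5 to 1:10 every three to four days, with 10 µM Y-27632 at seeding. She should follow growth and stain a spare well for both markers before imaging. A flat monolayer is normal on vitronectin and does not itself indicate differentiation.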